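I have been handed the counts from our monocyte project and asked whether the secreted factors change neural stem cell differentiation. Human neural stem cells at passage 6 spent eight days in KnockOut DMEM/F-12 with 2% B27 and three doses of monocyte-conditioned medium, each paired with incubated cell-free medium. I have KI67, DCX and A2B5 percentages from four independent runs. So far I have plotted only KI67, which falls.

Ordinarily I would compare each dose with its control in one medium, and the weakness is that unresponsive cultures can pass for an inactive treatment. That worry arises in Neurobasal/B27, which can hide differentiation while KI67 falls, or after long passaging, which can erase the glial response. These cells were at passage 6 in KnockOut DMEM/F-12 with B27, so neither applies. I will go ahead and fit percent positive ~ conditioning × dose + (1 | run) for each marker, then report the effects with confidence intervals for these culture conditions.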